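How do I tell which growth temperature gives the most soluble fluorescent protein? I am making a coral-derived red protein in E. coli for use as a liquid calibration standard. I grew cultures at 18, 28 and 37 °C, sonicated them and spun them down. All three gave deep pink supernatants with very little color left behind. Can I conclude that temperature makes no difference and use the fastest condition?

A fluorescent protein can keep its color and brightness inside an aggregate. Sonication can disperse such material so that it survives the spin, which means your three supernatants could look alike despite different solubilities. Sonicating is fine for simply recovering protein, but your question calls for gentle detergent extraction alone.

Grow replicates at each temperature alongside mEGFP and empty-vector controls, and keep maturation time and freezing consistent. Gently mix each gram of cells with 4 mL of B-PER, then rock at room temperature for 15 minutes. Clear the lysate for 10 minutes at over 20,000 × g and make the pellet up to an equal volume with more reagent. Dilute until readings are linear, subtract the blanks, and compare temperatures by the percentage of total fluorescence in the supernatant. Intact cells also color the pellet, so confirm that mEGFP extracts well at every temperature. Run a gel too, since fluorescence misses immature and misfolded protein.

This is practitioners' knowledge, and not every lab sees the effect. Check yours by halving a few cultures and trying each lysis method.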